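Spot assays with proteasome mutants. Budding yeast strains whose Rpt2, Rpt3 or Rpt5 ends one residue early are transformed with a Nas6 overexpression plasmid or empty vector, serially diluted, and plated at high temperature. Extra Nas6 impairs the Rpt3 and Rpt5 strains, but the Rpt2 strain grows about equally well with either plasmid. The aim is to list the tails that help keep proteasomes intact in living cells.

Do not score the Rpt2 tail as unnecessary. On plates, as in extracts, a one-residue truncation can miss its contribution even when it reveals those of Rpt3 and Rpt5. Construct a strain without all three residues of the Rpt2 HbYX motif, then repeat the spotting with both plasmids and a wild-type control. Look for a Nas6-dependent defect, allowing for a milder one than in the other mutants. Because growth is an indirect readout, confirm dissociation by native immunoblotting of Nas6-treated extract. The full deletion is viable and provides sufficient 26S.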